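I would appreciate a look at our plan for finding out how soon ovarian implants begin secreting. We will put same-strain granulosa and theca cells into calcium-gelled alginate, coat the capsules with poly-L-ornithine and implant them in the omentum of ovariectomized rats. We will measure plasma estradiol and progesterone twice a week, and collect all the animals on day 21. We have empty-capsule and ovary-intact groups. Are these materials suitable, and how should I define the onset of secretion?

When estradiol falls because of the gelling ion in capsules like yours, the fall begins around day 40–60. It affects some calcium-gelled implants while progesterone remains stable and most cells survive, and strontium gelling prevents it in the coated omental design. Experience varies from lab to lab, which is why a three-month experiment calls for checking its own estradiol curve weekly.

Your animals will be collected on day 21, well before that window opens. A strontium group would address a problem that your experiment ends too early to meet.

Allow endogenous hormones to clear after ovariectomy, and take a baseline sample before implantation. Randomize the rats to cell-loaded or empty capsules, bleed them at a consistent time of day, and confirm that your assay can resolve low rat estradiol concentrations. Define onset in advance, for example as the first of two consecutive samples above the empty-capsule range. Report it separately for each hormone, and use the intact rats to show how near to normal the levels come.

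Go ahead with your calcium-gelled capsules and the three-week schedule.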